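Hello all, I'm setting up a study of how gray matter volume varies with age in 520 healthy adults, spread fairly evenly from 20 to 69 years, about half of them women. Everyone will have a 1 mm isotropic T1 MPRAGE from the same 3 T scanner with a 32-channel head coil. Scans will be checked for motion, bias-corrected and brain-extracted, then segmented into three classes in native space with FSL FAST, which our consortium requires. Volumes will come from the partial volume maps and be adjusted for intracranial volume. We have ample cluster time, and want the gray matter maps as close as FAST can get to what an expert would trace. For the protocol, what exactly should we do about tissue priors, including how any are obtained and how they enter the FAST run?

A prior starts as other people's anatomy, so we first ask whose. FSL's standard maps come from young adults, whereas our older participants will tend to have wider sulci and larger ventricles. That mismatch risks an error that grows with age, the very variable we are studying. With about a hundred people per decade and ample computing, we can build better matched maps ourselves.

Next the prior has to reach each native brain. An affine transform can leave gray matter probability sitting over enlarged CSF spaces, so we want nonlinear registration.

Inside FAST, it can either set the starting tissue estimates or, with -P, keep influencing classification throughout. How much of our age matching would survive if it only set the start? Later iterations would follow intensities and neighboring labels, so much of the anatomical information could be lost. Keeping it active could settle ambiguous voxels, but could also pull individual boundaries toward the group. Nothing in our study design tells us which effect is larger.

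The answer comes from limited experimental evidence, and argument alone would not supply it. Gray matter agrees best with expert labels when age-matched priors stay active through the final classification. Their origin matters too, since averages of MNI-seeded segmentations carry some MNI bias and do less well than averages of prior-free ones.

So we first segment everyone without priors. For each of the five decades we build a nonlinear template, warp the partial volume maps into it, and average CSF, gray and white separately. We warp the appropriate set into each person's native space and rerun FAST with -A supplying those maps, -a supplying an identity matrix, and -P on. Volumes come from this second pass.

Direct support is thinner at older ages. Before freezing the protocol, we should score both passes against a few held-out expert tracings across the decades, looking at overlap and signed volume error.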